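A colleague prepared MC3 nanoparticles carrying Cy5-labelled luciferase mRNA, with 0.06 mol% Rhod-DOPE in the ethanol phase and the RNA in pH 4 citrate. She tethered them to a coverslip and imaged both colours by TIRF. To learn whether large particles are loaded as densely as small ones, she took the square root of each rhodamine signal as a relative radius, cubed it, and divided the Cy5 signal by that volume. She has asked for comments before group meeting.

Replace the square root with a cube root, because Rhod-DOPE premixed into these particles should be expected to report volume. The dye is anionic, so during acidic mixing the cationic MC3 probably carries it into the core along with the mRNA.

Relative loading density is then simply Cy5/rhodamine, which should be nearly independent of size. The present calculation divides a cargo signal proportional to r³ by a supposed volume proportional to r^4.5. A particle with twice the radius would seem almost threefold more dilute, even with identical loading.

Before the meeting, set aside the Cy5-negative spots and plot log rhodamine against log Cy5. Uniform loading gives a slope of 1 for a volume label and 2/3 for a surface label. Since loading is the very question here, confirm the scaling with radii from scattering, correcting both scattering and fluorescence for evanescent decay. A batch with labelled PEG-lipid provides a control that does follow area.

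These checks matter because the evidence comes from MC3 alone, and the dye's location is inferred from its scaling.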